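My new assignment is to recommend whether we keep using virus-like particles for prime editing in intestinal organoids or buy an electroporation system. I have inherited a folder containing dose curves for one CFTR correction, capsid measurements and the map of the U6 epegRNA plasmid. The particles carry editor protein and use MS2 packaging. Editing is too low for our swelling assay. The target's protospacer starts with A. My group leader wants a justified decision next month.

These curves can only condemn the delivery method if the cargo was well designed. My first job is therefore to open the map and count from the transcription start to the scaffold. If someone followed habit and put a G ahead of that A, we have a 21-base spacer and could be giving away a factor of about three to five.

That seems a lot for one base, but particles bring a small, temporary supply of editor. The epegRNA holds Cas9 less firmly than a plain guide and tends to be the scarce component. A dangling G probably makes loading worse and might slow strand opening and nicking. Good performance from a plasmid would not reassure me, because ongoing expression can cover the defect.

If I find it, I will reclone using only the 20 bases preceding the PAM, starting with A. I will also make a second 20-mer with that A changed to G. A natural G start would have needed no alteration. I will sequence both clones in case the vector or sticky end contributes another G. Across all constructs, I want one MS2 hairpin in stem-loop 2, as extras can cost editing, and the same nearby silent changes to dodge mismatch repair if the codons permit.

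Next I will package and concentrate the two alongside the long version, dose replicate cultures over a range of equal particle numbers, and harvest about three days later. My score will be reads with the right edit and no indel, divided by all aligned reads, taken from the rising part of each curve.

Should that disappoint, I will transfect guide plasmid into some recipients and editor plasmid into others a day before dosing. Recovery with just the guide would implicate its supply. I would follow up with RT-qPCR across the spacer and 3′ extension, normalized by capsid ELISA.

I cannot promise a gain, since few targets have been examined and sequence matters. The purchase recommendation will rest on the best new curve.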